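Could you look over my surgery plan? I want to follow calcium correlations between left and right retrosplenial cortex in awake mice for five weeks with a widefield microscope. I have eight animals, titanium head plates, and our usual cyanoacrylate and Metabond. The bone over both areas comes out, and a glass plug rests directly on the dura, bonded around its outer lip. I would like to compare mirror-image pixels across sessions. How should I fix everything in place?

An adhesive defect hides cortex only when it lies in the light path. Over intact skull, self-curing glue can lock bubbles into the field, which favors UV-cured NOA61 under glass because you can correct it before hardening. Labs report mixed results, so that choice needs a local check.

Your glass rests on dura, however, with no adhesive beneath the viewing area. Go ahead with your usual materials. Seat the plug, seal its lip with cyanoacrylate, and secure the plate with Metabond. Confirm under magnification that nothing has crept inward, and mask the rim before correlating.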